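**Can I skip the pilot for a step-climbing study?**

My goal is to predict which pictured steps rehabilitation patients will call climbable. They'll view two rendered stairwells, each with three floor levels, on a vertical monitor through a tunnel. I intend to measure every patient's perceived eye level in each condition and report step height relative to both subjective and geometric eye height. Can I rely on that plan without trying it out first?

**Best answer**

Yes. A pilot would tell you whether you could get by with geometric height alone. Measuring everyone is exactly what to do without one, since perceived eye level on these displays can miss the vanishing point and moves up with the floor.

After the climbing judgments, keep patients positioned as before and show a step of fixed size. Have them put a thin horizontal line at eye level six to ten times per condition, splitting starts evenly between top and bottom. Shuffle the stairwells and include a blank screen for bias. Compute H = hD/d from the mean line's screen height h above that condition's step base, the simulated step distance D and the screen distance d. Geometric height is camera height less floor rise.

Measuring H does not establish that climbability scales to it, but your main data let you test that. Compare both ratios within patients, with confidence intervals, and examine other size cues if both wander. Report both, and favour H for your predictions only if its ratio is clearly more constant.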